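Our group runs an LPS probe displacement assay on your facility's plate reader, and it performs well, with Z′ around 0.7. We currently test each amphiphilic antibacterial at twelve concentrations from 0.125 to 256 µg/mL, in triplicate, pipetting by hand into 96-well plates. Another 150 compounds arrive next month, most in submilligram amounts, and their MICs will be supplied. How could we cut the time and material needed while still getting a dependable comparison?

I'd screen four concentrations in duplicate in 384-well plates, then run full curves on a shortlist. That cuts the first pass from 5,400 sample wells to 1,200, or four plates with controls.

1. Make 10 mM DMSO stocks where solubility allows. Ask for preweighed vials, since submilligram weighing is unreliable.
2. Test 0.5, 2, 8 and 32 µM in 40 µL, adjusting to your existing curves. For singly charged, surfactant-like compounds with low MICs, start instead at 1/8, 1/4, 1/2 and 1 times MIC. Their signal can fall from about twice the MIC, probably because mixed micelles with LPS quench the probe again. Either series consumes only a few micrograms per compound.
3. Use black nonbinding plates and a multichannel pipette, adding one batch of LPS and probe mix and keeping DMSO constant at 1% or less.
4. Include 16 wells each of baseline and maximum controls, plus a colistin curve, on every plate.
5. Rank by the interpolated molar concentration giving 50% of the control response, using only rising points. Retest lower if a curve peaks early, or higher if it is still small and rising.
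6. Run full triplicate curves and dye-only checks on the best 20 or so, plus oddities and a few negatives.

First, try ten familiar compounds in the new format to confirm that their ranking holds and Z′ stays above 0.5. If hand pipetting proves awkward, use half-area 96-well plates at 50 µL.

The MIC is only a rough guide, so check where your existing curves peak. Avoid a single high dose, which can make a strong binder look weak even when dye-only checks are normal.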